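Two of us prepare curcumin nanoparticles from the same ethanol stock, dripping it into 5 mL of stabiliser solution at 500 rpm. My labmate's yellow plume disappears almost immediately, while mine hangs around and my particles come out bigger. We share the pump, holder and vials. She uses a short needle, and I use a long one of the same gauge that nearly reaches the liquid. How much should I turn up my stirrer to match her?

Match her needle-to-liquid gap before touching the dial. Her drops fall farther, and a few centimetres can make mixing roughly five to eight times quicker. Even doubling your speed would offer only about three to five.

Such estimates depend on the setup, so check yours. Fix the tip at your gap, hers and halfway between, and video four single additions for each at 250, 500 and 750 rpm. Include every combination, as her advantage could fade with slow stirring. Judge differences against repeat variability, compare size, polydispersity and recovery, and record both settings.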